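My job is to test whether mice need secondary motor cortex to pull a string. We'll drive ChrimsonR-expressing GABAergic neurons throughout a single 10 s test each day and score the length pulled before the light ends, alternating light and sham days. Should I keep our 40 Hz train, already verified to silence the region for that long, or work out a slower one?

This is suppression by way of a circuit's own inhibitory cells, which can persist unexpectedly long after the drive ends. With ChrimsonR in cortex, about 10 Hz can suffice, and faster trains can leave inhibition that makes a deficit in the next epoch look like one in the illuminated epoch.

For that to mislead me, something I score has to fall in the aftermath. Here scoring is over before the last pulse, and the next test is a day away. The cortex may well stay quiet briefly, but that cannot change how much string has already been pulled.

All I need is thorough silencing during the test, and we have it. I'll keep 40 Hz and compare each mouse's light and sham days as planned.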